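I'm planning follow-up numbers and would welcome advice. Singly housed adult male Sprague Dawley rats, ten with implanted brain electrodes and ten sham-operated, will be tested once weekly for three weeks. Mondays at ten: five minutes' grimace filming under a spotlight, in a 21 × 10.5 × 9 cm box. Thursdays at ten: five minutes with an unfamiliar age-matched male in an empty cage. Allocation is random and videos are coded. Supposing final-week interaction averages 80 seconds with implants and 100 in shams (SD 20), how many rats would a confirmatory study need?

A social interaction test gives one score per test rat, and the numbers needed depend on the group difference relative to the spread between animals. Your 20-second difference with an SD of 20 is a standardised effect of 1.0. For a two-sided comparison at the 5% level, the requirement per group is roughly 16 divided by the square of that effect for 80% power, plus one for small samples.

Monday's filming in a snug, bright box could be mildly stressful, particularly with a headpiece. However, it lasts five minutes, both groups receive it, and three days pass before the social test, so it is unlikely to account for the difference. Keep the same schedule in the follow-up.

You would need **17 rats per group, 34 in total, for 80% power**, or about 23 per group for 90%. Allowing for roughly 10% loss from surgery or detached implants, enrol 19 or 26 per group, respectively. Stimulus partners are additional, and each pairing counts as one observation.

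Ten rats per group would estimate the effect only loosely, with a 95% confidence interval of about 1 to 39 seconds. If a 15-second reduction would still matter to you, plan for 29 completing rats per group at 80% power. Otherwise, I would enrol 26 per group and specify final-week interaction time as the primary outcome in advance.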